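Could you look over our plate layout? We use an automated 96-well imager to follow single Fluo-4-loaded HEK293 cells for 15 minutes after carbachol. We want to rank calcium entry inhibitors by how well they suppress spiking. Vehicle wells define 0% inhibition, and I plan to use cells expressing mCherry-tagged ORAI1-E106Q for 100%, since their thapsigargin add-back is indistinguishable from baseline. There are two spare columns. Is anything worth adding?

Define 100% inhibition with 5 µM Gd3+ wells or ORAI1/2/3 triple knockouts, stimulated with carbachol on every plate. Your mutant cells may keep spiking despite their flat add-back, probably because influx too small for the dye to report still replenishes the stores. Using them as the floor would inflate the compounds' effects, and a complete blocker could score above 100%.

1. Fill the spare columns with the new reference. Image all wells in 2 mM Ca2+, using HEPES saline without phosphate or bicarbonate to keep Gd3+ dissolved. Adjust carbachol from about 10 µM until most vehicle cells oscillate, and gate mutant cells on similar mCherry brightness.
2. Dispense 5 µM Gd3+ into half the mutant wells once spiking is established, and buffer into the rest. If only the Gd3+ wells fall silent, the mutant was probably leaving useful entry. Triple knockouts should show no added effect.
3. Finish the Gd3+-free wells with thapsigargin, so that each cell's spiking can be paired with its maximal entry.
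4. Have the software label repeated spikes returning to baseline as oscillating, a signal holding at least 25% of the first peak for five minutes as a plateau, and one spike or none as nonresponding. Export fractions per well and frequency among oscillators. A partial inhibitor can raise the oscillating fraction by converting plateaus, so do not rank on that alone.
5. Retest conditions that cause rundown in 1 mM Gd3+, which prevents both entry and extrusion. If spiking returns, store release and reuptake are intact.

The residual influx with mutants has been inferred rather than measured, and its importance depends on the line. In HSG salivary cells, E106Q comes close to stopping oscillations. Use it as your plate standard only if it matches the zero-entry wells in your own spiking assay.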